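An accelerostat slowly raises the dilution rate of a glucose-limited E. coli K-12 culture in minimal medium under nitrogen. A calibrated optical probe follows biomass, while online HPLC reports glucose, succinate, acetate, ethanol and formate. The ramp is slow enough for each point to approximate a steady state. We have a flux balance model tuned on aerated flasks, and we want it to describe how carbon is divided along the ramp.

Each reading gives a growth rate μ and a glucose uptake rate. ATP is never measured. The model infers its production from assumed pathway yields, so maintenance is a remainder:

J = inferred ATP production − explicitly modelled costs = NGAM + GAM × μ.

Any overestimate of respiratory efficiency therefore enters J, probably explaining part of its size in fast aerobic growth, about 70 mmol/gDW/h. Fermentative yields are well established, and anaerobic J is only about 20, nearly independent of μ. Merely closing oxygen uptake thus overcharges fast growth about threefold.

It follows that J must be derived again from the ramp.

1. Close oxygen uptake, and fix growth and succinate secretion at each point's values.
2. Adjust J until minimum glucose uptake equals measured uptake.
3. Regress J on μ, allowing a flat line. Rescaling the aerobic line would preserve the wrong shape.
4. Make the intercept, NGAM, the maintenance reaction's lower bound. Substitute the slope, GAM, in the biomass reaction, preserving building-block ATP.

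Laboratories disagree on this pattern, so test the fit against your unused acetate, ethanol and formate rates.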